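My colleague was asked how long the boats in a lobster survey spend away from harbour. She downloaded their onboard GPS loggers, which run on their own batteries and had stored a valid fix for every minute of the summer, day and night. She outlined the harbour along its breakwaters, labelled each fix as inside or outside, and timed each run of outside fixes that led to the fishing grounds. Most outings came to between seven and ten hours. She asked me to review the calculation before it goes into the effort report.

The calculation is appropriate, and the durations can go into the report.

What I look for in work like this is a dependence on harbour positions that were never recorded. Tracking units often stop reporting around the dock. If the silence spans an entire stay, an inside-or-outside rule joins two outings and counts the night ashore as time at sea. With data like that, she would have to reconstruct the stay from the boat's distance, speed and length of silence, check it against landing receipts, and estimate when the boat reached the dock.

Her loggers stored a fix for every minute, including the nights. Every return is therefore on record, and every passage between the breakwaters is bracketed by fixes a minute apart. The outline also follows the harbour itself, so there is no long approach to add back. An uncertainty of a minute or so at either end is negligible in an outing of several hours.

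I would only ask her to state the logging interval and the harbour outline in her methods paragraph.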